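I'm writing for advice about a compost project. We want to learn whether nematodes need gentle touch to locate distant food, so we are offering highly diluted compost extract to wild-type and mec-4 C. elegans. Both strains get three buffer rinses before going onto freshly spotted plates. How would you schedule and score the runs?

Hold back the extract until both strains have spread out. Rinsed mec-4 worms cling together for some 15 minutes, so on freshly spotted plates they would set off toward an older, probably weaker scent. Discarding counts from the starting point cannot restore that lost exposure.

Rest all worms on blank assay plates for 15 minutes and look to see that the clusters have dissolved. Then spot extract and solvent, adding azide to each after a further 5 minutes. Give every plate the same run of over 2 hours. Your score is (extract − solvent) / (extract + solvent), counting just the worms paralyzed there.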